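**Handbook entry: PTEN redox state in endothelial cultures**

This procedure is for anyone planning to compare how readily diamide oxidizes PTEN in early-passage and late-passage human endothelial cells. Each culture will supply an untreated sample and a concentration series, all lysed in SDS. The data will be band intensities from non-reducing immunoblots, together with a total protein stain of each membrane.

1. Split all lysates and incubate with or without 20 mM DTT, shaking for 30 minutes at 25°C. This tests for undetected protein. One monoclonal sees oxidized PTEN poorly in S-nitrosocysteine-treated rat smooth muscle cells, making the usual ratio too low. Whether that extends to our system is unknown.
2. Quench with non-reducing sample buffer containing 100 mM maleimide, which blocks free thiols. Since they were unblocked at lysis, do not claim that oxidation occurred inside the cells.
3. Blot equal loads on one gel and inspect whole lanes, so that other species are not cropped out.
4. Normalize to the stain, because summed PTEN shrinks whenever a form escapes detection.
5. Verify that DTT restores the control level. Failure calls for checking protein loss, irreversible oxidation and incomplete reduction.
6. Compare summed bands without DTT against the DTT signal. If they agree at all concentrations, use oxidized/(oxidized + reduced). If there is a shortfall that DTT restores, report the uncalibrated index 1 − (treated/untreated reduced band), taken from lanes without DTT.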